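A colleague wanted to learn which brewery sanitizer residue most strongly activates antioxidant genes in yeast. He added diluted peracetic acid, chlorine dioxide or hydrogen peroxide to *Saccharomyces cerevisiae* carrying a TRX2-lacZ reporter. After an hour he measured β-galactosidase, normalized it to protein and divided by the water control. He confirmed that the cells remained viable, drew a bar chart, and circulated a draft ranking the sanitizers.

The ranking is not yet supported. All three sanitizers oxidize proteins, and the reporter is a protein. A short bar could reflect weak induction, enzyme damage or impaired translation, in proportions that vary between sanitizers. Neither viability nor protein normalization separates these explanations.

He should repeat the exposures in biological triplicate and measure TRX2 and lacZ transcripts by RT-qPCR alongside activity. This requires a reference transcript shown to stay constant and controls without reverse transcriptase. For efficient primers, induction equals 2^(ΔCt water − ΔCt sanitizer), with ΔCt being the target's Ct less the reference's. Those values should set the ranking.

Whether such dilute residues harm LacZ inside yeast is uncertain, and two tests will tell him. First, he should incubate untreated lysate, free of added reductant, with each residue for an hour and divide its activity by that of a water-treated portion. Second, he should expose yeast expressing lacZ constitutively and look for activity declining relative to message. The enzyme assay is usable only at concentrations where both tests show no loss beyond ordinary scatter.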